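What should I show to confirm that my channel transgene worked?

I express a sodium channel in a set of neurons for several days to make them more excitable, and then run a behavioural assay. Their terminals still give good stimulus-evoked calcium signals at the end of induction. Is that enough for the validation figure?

No, the figure should show spike rate against injected current at the time you test behaviour. In at least one fly cell class, terminal calcium rebounds over days of channel expression while firing remains nearly absent, so check yours directly. Record from somata, apply increasing one-second current steps, and count fast spikes, excluding slow plateaus. Success means more spikes at a given current than in identically induced controls without the transgene. If electrodes are impractical, image cell bodies and average ΔF/F across all of them, whether they respond or not.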